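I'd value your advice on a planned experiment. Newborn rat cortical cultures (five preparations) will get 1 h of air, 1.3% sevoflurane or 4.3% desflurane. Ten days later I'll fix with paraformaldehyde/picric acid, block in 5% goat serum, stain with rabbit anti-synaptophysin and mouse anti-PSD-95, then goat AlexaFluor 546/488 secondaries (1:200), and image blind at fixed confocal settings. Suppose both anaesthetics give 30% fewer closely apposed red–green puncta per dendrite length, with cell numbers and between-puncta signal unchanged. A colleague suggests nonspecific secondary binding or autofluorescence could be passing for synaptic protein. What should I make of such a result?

The comparison is between cultures that share their fixation, antibodies and imaging, so an artefact must differ with anaesthetic exposure to create the result. Nonspecific secondary binding and aldehyde autofluorescence are both possible, but are mostly diffuse, and fluorescent granules tend to lie in cell bodies and coincide across channels. Neither readily produces adjacent red and green puncta along dendrites, particularly after blocking with serum from the secondary antibodies' host.

A shared background would not cancel exactly. A constant number of false pairs added to every group would shrink the percentage loss, making 30% an underestimate. To create the effect, false pairs would have to make up at least 30% of the control count and selectively disappear ten days after either anaesthetic, which is implausible.

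Background could also act indirectly, by shifting dim puncta across a fixed detection threshold. However, the unchanged signal between puncta argues against such a shift, and unchanged cell numbers argue against different culture density or gross cell loss. Expressing counts per dendrite length also accounts for how much dendrite was sampled.

The result should therefore be read as a real reduction of about 30% in the density of synaptophysin–PSD-95 appositions after both anaesthetics, consistent with fewer structural excitatory synapses. A control without primary antibodies would document the background cheaply, but is unlikely to change that reading. The staining alone does not establish altered transmission, or distinguish synapses that were lost from those that never formed.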